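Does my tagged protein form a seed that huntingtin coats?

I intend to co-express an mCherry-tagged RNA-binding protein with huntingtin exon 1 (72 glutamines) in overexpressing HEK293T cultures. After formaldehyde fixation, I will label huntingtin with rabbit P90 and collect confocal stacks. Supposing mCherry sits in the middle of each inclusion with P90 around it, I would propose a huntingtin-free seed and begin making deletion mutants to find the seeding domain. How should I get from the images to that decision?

First establish whether the middle lacks huntingtin, because your cloning plan rests on that. In fixed HEK293T cells overexpressing this construct, P90 stains just the rim of inclusions that mouse PHP9, an antibody against huntingtin's proline repeats, fills. Why they differ is unresolved. A protein mixed evenly through such an inclusion could therefore look like a seed inside a huntingtin coat.

Incubate your fixed, blocked cells overnight at 4 °C with P90 at 0.5 μg/ml and PHP9 at 3–4 μg/ml. Use species-specific secondary antibodies at 1:400 for 2 hours at room temperature, with dyes distinct from mCherry. Keep P90, as PHP9 shows diffuse protein poorly. Include untransfected cells and image all channels through the inclusion centers.

If PHP9 fills the P90 ring, huntingtin shares the middle with your protein, and the huntingtin-free seed model fails. If PHP9 is faint or also forms a ring, you can conclude nothing about huntingtin in the core, so try another clone or epitope retrieval. Run this co-stain before ordering any deletion mutants.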